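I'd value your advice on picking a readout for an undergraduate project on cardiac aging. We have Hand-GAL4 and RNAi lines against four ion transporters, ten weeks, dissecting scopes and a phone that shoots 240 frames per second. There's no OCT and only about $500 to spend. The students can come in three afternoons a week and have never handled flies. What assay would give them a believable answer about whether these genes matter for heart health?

I'd film the heartbeat in intact adults at one and five weeks old, measuring rate and rhythm. It suits ion transporters, needs no dissection, and your phone is fast enough for a heart beating about five times a second.

1. In week 1, cross Hand-GAL4 virgins to each RNAi line and to their background strain at 25 °C. Cross each RNAi line to the driver's background too. Collect the first virgins yourself to save time.
2. Buy a phone adapter, a bright flicker-free LED, FlyNap and a thermometer, which should total under $250. Have students practice on spare flies while the crosses develop.
3. In week 3, collect about 60 offspring of one sex per genotype, keep 20 per vial, and flip them at every visit.
4. Film in weeks 4 and 8, aiming for 15 flies per genotype per age. Use a fixed FlyNap exposure, since CO2 and cold disturb the heartbeat. Tape the wings aside, backlight the abdomen, and record its front segments from above for 30 seconds at a constant temperature.
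5. Make kymographs in Fiji from coded files, and calculate heart period and its variability. Export the original videos, because slow-motion sharing can alter the timing.
6. Treat each fly as one replicate and test for a genotype by age interaction. A believable hit differs from both controls, while a negative remains tentative without confirmed knockdown.

The main risk is seeing the heart through the cuticle, so try it before the students start. If adults give poor traces, film white prepupae, which are still and translucent, though that tests heart function without the aging. Semi-intact preparations add chamber diameters and contractility, but are only worthwhile if someone experienced can dissect. Record deaths as a secondary readout, since lifespan and climbing alone say little about the heart.

If time gets tight, do two genes properly, and use weeks 9 and 10 for analysis.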